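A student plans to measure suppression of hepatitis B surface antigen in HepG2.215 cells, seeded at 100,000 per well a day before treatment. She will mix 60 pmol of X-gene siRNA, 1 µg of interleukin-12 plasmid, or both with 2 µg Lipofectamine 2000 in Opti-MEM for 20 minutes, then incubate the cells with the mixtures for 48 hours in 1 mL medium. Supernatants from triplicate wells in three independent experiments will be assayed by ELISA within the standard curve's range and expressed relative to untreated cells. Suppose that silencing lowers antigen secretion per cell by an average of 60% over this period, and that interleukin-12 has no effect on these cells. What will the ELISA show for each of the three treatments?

It helps to follow the cells through the two days. They have had a day to attach and stay in their medium while the complexes form in a separate tube. Over the first few hours after addition, they take up lipid and nucleic acid, and the siRNA begins cutting viral transcripts. The X sequence is shared by the surface antigen messages, so these are targeted too. Secretion continues while existing RNA and protein run down, but your 60% is an average over the whole period and already includes that lag.

The main concern is that treated cells sit in Lipofectamine for 48 hours while the reference cells never meet it, so death or slower growth would look like suppression. However, 2 µg in 1 mL is an ordinary dose, and HepG2-derived cells generally tolerate it. To mimic the silencing, it would have to remove more than half of the secreting cells, averaged over the period. My rough expectation is a loss of 0–15%, which would move a reading of 40% no lower than about 34%. Plasmid DNA could also trigger innate antiviral signalling, but these cells sense DNA weakly, so I would expect little from that.

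In the combined wells, the cells meet about 1.8 µg of nucleic acid with the same amount of lipid, which could reduce delivery somewhat. At 60 nM, though, an effective siRNA is usually well above the concentration needed, so a modest reduction should cost little silencing.

With fresh medium at the start of treatment, the ELISA should show about 40% of untreated antigen for siRNA alone, close to 100% for the interleukin-12 plasmid, and about 40% for the combination, with no added benefit from interleukin-12. A small dip with plasmid alone would most likely reflect transfection stress, which an empty-vector well would identify.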